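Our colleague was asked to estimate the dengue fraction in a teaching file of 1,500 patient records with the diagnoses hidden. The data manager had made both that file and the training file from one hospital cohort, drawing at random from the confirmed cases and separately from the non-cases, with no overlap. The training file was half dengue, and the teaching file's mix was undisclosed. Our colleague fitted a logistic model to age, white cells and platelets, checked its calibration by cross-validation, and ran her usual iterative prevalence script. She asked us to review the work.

Her script uses expectation-maximisation, which assumes that predictors have the same distribution within each diagnosis in both datasets. That assumption often breaks when a model moves between hospitals. A different analyser, later presentation or another mix of fevers shifts the scores, and the algorithm turns the shift into a false change in prevalence. Confirmed local diagnoses are then needed.

Here, however, both files were drawn at random, within diagnosis, from a single cohort. Apart from sampling noise, only the proportion of cases can differ. The assumption holds by construction, and she has already checked calibration, so her approach is sound.

The calculation should stay as it is. Start with π = 0.5. Because the training file was balanced, update each original prediction p to q = πp/[πp + (1 − π)(1 − p)]. Replace π with the mean of q, and repeat until it settles. For an interval, bootstrap both files and refit the model each time. She can report the estimate without asking for any diagnoses to be revealed.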